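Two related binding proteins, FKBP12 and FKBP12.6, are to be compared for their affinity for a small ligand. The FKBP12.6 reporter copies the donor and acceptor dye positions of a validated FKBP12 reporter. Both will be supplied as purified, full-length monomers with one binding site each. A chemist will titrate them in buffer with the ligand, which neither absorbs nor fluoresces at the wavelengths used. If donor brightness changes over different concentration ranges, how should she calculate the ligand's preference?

Start by asking which molecules produce the light. Copying a sensor between isoforms needs care when its readout depends on contacts between subunits. In cleared HEK293 lysate, for example, the CaMKII sensor Green Camuiβ yields a large share of species smaller than the full complex, while the α version runs at full size. These FKBP reporters work as monomers, so they have no assembly to check. Monomers can be cleaved, but these are full-length, purified proteins in buffer. The ordinary binding analysis applies.

1. Each reporter is either free, P, or bound to ligand, PL. At equilibrium, the dissociation constant is Kd = [P][L]/[PL], where [L] is the free ligand concentration.

2. The bound fraction is b = [PL]/([P] + [PL]). Substituting the first expression gives b = [L]/(Kd + [L]).

3. Independent molecules contribute light additively. If F0 is the donor intensity without ligand and F1 is the intensity at saturation, then F = (1 − b)F0 + bF1.

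4. Combining these gives F = F0 + (F1 − F0)[L]/(Kd + [L]). The endpoints set the height of the curve, while Kd sets its position. Each reporter therefore needs its own endpoints.

5. When the reporter concentration is far below Kd, added ligand approximates free ligand. Otherwise, let R be total reporter, T be total ligand and A = R + T + Kd. Conservation of mass gives b = (A − √(A² − 4RT))/(2R), which goes into step 3.

6. Collect equilibrium readings from zero ligand through saturation. Subtract the buffer background, correct for dilution, and fit F0, F1 and Kd for each replicate titration.

7. Divide the Kd for FKBP12.6 by the Kd for FKBP12. A ratio above one means that the ligand binds the FKBP12 reporter more tightly.

Run the titrations and report that ratio with its confidence interval.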